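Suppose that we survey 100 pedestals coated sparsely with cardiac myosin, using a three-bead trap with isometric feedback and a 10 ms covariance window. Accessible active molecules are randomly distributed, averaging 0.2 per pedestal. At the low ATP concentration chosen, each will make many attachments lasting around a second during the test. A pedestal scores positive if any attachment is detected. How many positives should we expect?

Binding is being recognised indirectly, and an indicator that blinks can make one episode look like several. Under feedback, fleeting covariance rises can divide attachments in this way. Lifetime measurements consequently call for merging across gaps under twice the window in which motor-bead force stays off baseline.

To affect this survey, however, division would have to change a pedestal's score. A second-long attachment cut into pieces still gives detectable binding, while an empty pedestal has no attachment to cut.

The ordinary Poisson calculation therefore applies. The probability of at least one active molecule is 1 − exp(−0.2), or about 0.18. Score the pedestals directly from the unmerged detections, and expect about 18 positives, give or take four.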